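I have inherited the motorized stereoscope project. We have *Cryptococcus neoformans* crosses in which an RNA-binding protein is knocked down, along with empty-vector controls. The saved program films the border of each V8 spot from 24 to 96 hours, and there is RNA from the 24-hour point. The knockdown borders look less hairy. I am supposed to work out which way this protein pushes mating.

First I must move the observation to the early hours and to sparse interior cells. A derepressed cross can be filamenting by hour eight and have the poorer border later, so these movies could tell the story backwards.

I'll coat slides thinly with V8, tilt on equal-partner suspensions with matching counts, and find a dilution that separates cells while controls still filament. They need 26°C, humidity and identical light exposure. I'll use 100–200× optics and capture hours 8–9, 18 and 44, moving the first earlier if controls have already started. My measure will be filaments divided by microcolonies in equally populated interior fields.

If the knockdown leads in both onset and number, I'll infer repression. If it trails in both, I'll favor promotion.

That RNA worries me too, because an early pheromone surge could have collapsed by 24 hours. I'll collect at 0, 3, 6, 9, 12 and 24.

Experience elsewhere is inconsistent, and a knockdown may differ from a deletion. I'll keep filming spots for comparison and see whether overexpression gives the converse.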